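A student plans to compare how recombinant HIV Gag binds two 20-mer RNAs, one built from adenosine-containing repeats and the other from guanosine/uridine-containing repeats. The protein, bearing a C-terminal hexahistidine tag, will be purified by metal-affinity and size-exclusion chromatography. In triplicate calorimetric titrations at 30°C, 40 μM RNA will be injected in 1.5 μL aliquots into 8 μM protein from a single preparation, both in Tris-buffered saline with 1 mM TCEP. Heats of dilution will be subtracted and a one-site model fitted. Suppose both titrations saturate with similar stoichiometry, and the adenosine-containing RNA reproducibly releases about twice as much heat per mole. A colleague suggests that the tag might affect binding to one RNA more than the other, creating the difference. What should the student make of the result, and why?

The obvious reading is that Gag binds the two RNAs with different energetics. With similar stoichiometry, saturation reached and dilution heats subtracted, twice the heat per mole means a binding enthalpy about twice as negative for the adenosine-containing RNA.

For the tag to create this difference, it would have to interact selectively with one sequence and contribute heat comparable to an entire Gag–RNA interaction. That is unlikely. Six histidines carry little charge at the usual pH of Tris-buffered saline, and any weak attraction to the phosphate backbone would be similar for two RNAs of equal length. Binding is dominated by Gag's strongly basic regions, particularly nucleocapsid with its zinc knuckles. Both titrations also use the same tagged preparation, so any general effect on the protein is shared.

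The straightforward reading holds: under these conditions, binding to the adenosine-containing RNA is about twice as exothermic, consistent with different contacts or accompanying structural changes. The student should report that enthalpy difference and use the fitted dissociation constants to compare affinity, which also depends on entropy.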